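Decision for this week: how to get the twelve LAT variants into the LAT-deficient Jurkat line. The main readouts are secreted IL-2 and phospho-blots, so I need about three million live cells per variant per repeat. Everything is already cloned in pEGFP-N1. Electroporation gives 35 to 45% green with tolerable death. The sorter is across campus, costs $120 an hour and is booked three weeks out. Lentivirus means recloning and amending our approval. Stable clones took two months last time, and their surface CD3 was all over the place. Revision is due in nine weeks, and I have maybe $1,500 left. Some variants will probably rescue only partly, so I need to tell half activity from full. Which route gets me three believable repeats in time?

I'll electroporate transiently and use the cells unsorted. Cells without LAT make essentially no IL-2 in response to TCR stimulation, so they mostly dilute the signal, and 35 to 45% green is plenty. Sorting would eat the budget, while lentivirus or clones would eat the nine weeks.

1. I'll pilot wild type and empty vector in weeks one and two while making endotoxin-free DNA. A 1:1 mix of those two populations will show whether I can resolve half the signal, and an anti-CD3 titration will find a dose below saturation, where partial rescue shows best.
2. For each variant, I'll electroporate 10 million cells with about 20 µg DNA on my current settings, pooling two cuvettes if recovery is tight. Every batch gets wild type and vector.
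3. At 18 to 24 hours, I'll check viability, GFP and CD3 on a benchtop cytometer. I want percent green and median brightness within about 20% of wild type, adjusting DNA as needed, since overexpression can hide a partial defect.
4. For IL-2, I'll stimulate triplicates of 100,000 live cells overnight with plate-bound anti-CD3 and 1 to 2 µg/mL anti-CD28. Controls are unstimulated wells and PMA plus ionomycin, which bypasses LAT.
5. The remaining two million cells go to blots, unstimulated and after two minutes of anti-CD3. I'll quantify phospho-PLCγ1, phospho-ERK and total LAT within the linear range.
6. Three independent transfections fill weeks three to five, leaving four spare. I'll subtract vector background, correct for the green fraction and report each as a percentage of that day's wild type.

The money goes on DNA preps, antibodies and an uncoated ELISA set. If expression won't match for a variant, phospho-ERK flow gated on equal GFP brightness gives a fairer comparison. If pilot IL-2 is too low, I'll try Raji cells with SEE superantigen, provided our approval covers it. I'll also book two sorter hours now for week six, in case one or two variants remain ambiguous.

If the pilot signal is too diluted, I can also try enriching with G418 from 24 to 48 hours, since pEGFP-N1 carries neomycin resistance. One day at 0.6 mg/mL can be enough in electroporated RBL-2H3 cells, but Jurkats may die too slowly. I'd titrate it and adopt it only if the live green fraction rises with CD3 and responses intact, then double the starting cells and select every construct and the vector alike.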